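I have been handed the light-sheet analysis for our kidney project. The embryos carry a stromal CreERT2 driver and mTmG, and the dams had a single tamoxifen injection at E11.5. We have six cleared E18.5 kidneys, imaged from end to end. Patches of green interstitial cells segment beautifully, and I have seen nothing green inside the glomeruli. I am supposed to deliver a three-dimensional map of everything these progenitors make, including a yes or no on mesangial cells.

I should run a second reporter alongside mTmG before answering no. Imaging the whole organ means I miss no sections, but I still cannot see descendants of cells that never recombined. After one pulse, two Rosa26 reporters can differ over tenfold in cells labeled, and the dimmer one can win.

I will cross driver heterozygotes to R26R-EYFP/mTmG mice so that littermates share a dose. For several litters, I will get the labeled fraction of live kidney cells by flow and divide the EYFP value by the mTmG value within each litter. EYFP does better with Wnt2-CreERT2, but one driver is too little to predict ours.

Then I will stain single-reporter kidneys with anti-GFP, clear them, and calculate labeled mesangial cells over all labeled cells for each reporter. Any glomerular signal needs independent mesangial markers, a tamoxifen-free control, and a look at driver expression at E11.5.

For now, my legend will say that mesangial labeling was not detected and that limited recombination leaves a contribution possible.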